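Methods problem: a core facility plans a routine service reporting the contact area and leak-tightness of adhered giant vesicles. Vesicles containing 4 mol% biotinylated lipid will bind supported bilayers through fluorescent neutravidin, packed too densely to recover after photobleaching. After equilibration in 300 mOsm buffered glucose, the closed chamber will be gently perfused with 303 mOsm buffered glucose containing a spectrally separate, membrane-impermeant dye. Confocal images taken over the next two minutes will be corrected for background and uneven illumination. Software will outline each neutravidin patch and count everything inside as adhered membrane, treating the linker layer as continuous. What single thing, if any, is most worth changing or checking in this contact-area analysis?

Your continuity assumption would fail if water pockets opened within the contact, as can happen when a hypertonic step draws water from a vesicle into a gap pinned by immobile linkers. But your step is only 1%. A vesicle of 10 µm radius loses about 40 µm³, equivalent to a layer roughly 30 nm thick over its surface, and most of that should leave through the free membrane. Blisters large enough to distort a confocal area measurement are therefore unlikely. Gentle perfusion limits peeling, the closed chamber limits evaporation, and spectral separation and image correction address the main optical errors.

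Could the small share of water that does enter the contact still lift part of it? Water is drawn there only while the gap is more concentrated than the vesicle interior. Both start at 300 mOsm, so even if the new solution reached the whole gap at once, diluting it by 1% would remove the driving force. In a gap roughly 5 to 10 nm high, that amounts to a tenth of a nanometre of extra water at most. More solute can diffuse in from the edge, but the vesicle is meanwhile equilibrating through its free surface, and the dense layer of strong bonds resists separation. There is little scope for a pocket that you could resolve.

Slight deflation might let the rim advance, but any membrane that binds there is really adhered, and the outline should include it. The software needs only the area inside that boundary to be in contact when the image is taken, and this perfusion gives little reason to doubt that.

Nothing needs changing. Outline each neutravidin patch and count its interior as adhered membrane, as planned.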